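One fluorescent marker seems to prove that a cell expresses every plasmid in a transfection mixture. With three or more plasmids it often does not, for reasons unknown, and output per complete cell is underestimated.

Likewise, an unlabelled cortical neuron seems to lack a descending axon. Yet small tracer injections miss the earliest-born group, whose contribution is then assigned to another class. Both errors come from presuming complete coverage.

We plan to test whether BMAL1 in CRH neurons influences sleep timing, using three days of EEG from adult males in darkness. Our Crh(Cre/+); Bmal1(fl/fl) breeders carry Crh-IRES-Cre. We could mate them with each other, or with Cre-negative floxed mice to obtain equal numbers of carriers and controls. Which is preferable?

The second cross trusts one Cre allele to reach every neuron, like the plasmids or tracer. Spared cells could sustain normal sleep and hide a real role for their clock.

Indeed, one copy can leave paraventricular BMAL1 and corticosterone rhythms intact, probably through incomplete recombination. Choose the intercross, genotype both Crh alleles, and take the quarter that are Crh(Cre/Cre) as knockouts. Experience varies among laboratories, so co-stain CRH and BMAL1 at both doses before expanding the colony. The second cross would limit side effects of the knock-in, but those can be tested directly: record Crh(Cre/Cre); Bmal1(+/+) controls, and go ahead if their sleep is normal.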